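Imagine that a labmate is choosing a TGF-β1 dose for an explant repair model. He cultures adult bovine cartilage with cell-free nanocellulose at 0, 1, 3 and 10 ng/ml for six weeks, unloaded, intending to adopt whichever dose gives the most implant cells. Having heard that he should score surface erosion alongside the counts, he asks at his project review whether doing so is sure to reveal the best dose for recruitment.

No. It will show whether his high counts come with damaged cartilage, but it cannot settle why counts fall. Erosion might supply cells, or TGF-β1 might directly slow their movement or proliferation.

He should still do it. He can expect more erosion and more implant cells at zero than at 10 ng/ml, so his original rule could select the dose that preserves cartilage worst. Experience differs among labs, so his own sections must guide the choice.

Using fresh discs as the reference, he should score every section blind for erosion, from 0 for smooth to 3 for complete surface loss, and record its implant cells. Within each dose, he should compare several animals. Counts that track erosion, together with cells trailing from the surface, indicate a likely confound. Counts unrelated to erosion warrant a look at cut-edge outgrowth and direct inhibition.

He should then plot both unadjusted outcomes against dose, decide how much surface damage his model can tolerate, and use counts to choose among doses whose surfaces are equally intact.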